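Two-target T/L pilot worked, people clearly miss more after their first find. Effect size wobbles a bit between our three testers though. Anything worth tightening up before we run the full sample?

Probably very little. Some wobble is expected in a pilot, because the effect is a difference between two noisy proportions. With 50 trials per condition, one person's estimate has a standard error of roughly 9 percentage points. Unless the differences are well beyond that, I'd go ahead after a few routine steps:

1. Put the instructions on screen and use the same practice, about 15 to 20 trials, for everyone. A casual "be thorough" from whoever runs the session can change when people stop searching. Say "zero, one or two targets", since without feedback, promising at least one keeps people searching until their first find, which can inflate the effect by raising single-target accuracy.
2. Keep the monitor, lighting and viewing distance constant, since faint Ts are sensitive to all three.
3. Fix the measure in advance. I'd compare faint-target detection on single-target trials with detection on dual-target trials where the obvious target was found first, matching eccentricity and crowding.
4. Check that timeouts are rare. If they exceed about 5%, lengthen the limit so that running out of time doesn't inflate the effect.
5. Set exclusions and sample size now, using a smaller effect than the pilot's. About 34 people gives 80% power for a paired effect of d = 0.5, and 52 covers 0.4.

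If several people will run sessions, log who ran each one and spread any groups evenly among them. Should one tester's results keep standing out, look first at search time after the first find and on trials where nothing was found.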